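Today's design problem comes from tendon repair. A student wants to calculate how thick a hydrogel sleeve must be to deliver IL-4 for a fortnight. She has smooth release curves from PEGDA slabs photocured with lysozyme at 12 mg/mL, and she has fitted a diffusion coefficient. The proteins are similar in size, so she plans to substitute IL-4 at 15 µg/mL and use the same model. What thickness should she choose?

She can't choose yet, because her model assumes the protein survives manufacture and is free to move. Imagine that curing radicals spoil a small ration of protein. From twelve milligrams, you'd never miss it. From fifteen micrograms, it could be everything. That mechanism is unproven, but she should be prepared to detect less than a fiftieth of her dose, and changing thickness won't rescue it.

So we change the order. She cures blank 10% PEGDA with 5% sulfopropyl acrylate potassium salt, which supplies negative charges to hold back the positive IL-4. She washes for five days, sterilises and rinses. Only then does the gel meet cytokine: five cast volumes, around 2 µg/mL, for a day at body temperature.

Now she collects curves worth modelling. Multiply each sample's concentration by its collected volume, add those up, and divide by what the gel actually absorbed. She adjusts the soak for dose and the comonomer for duration, then compares thicknesses. Remember that the support here is in vitro, so activity and delivery beside a tendon need their own tests.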